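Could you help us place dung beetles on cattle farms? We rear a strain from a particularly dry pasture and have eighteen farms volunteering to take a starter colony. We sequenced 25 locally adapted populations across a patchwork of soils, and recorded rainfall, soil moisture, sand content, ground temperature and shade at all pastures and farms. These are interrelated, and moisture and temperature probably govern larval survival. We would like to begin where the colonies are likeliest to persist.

Fit five latent factor mixed models, one for each standardized variable, and collect their SNP effects into a five-column matrix B. Start with the farms that minimize the genomic offset dᵀBᵀBd/L, where L counts SNPs and d contains the standardized differences between farm and home pasture.

Avoid relying on one combined model. With 25 populations and interrelated predictors, its estimation noise can outweigh the overlap that separate models introduce. That expectation rests on simulations, so confirm that the same farms lead whichever population you exclude.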